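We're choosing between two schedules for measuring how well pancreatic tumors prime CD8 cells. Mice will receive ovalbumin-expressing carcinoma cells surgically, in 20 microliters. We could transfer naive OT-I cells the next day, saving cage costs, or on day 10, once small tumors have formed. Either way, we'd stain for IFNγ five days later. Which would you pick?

Your shorter schedule overlaps the aftermath of implantation. Damage done while placing something in tissue can provoke a response that the thing itself wouldn't sustain. Surgery and dying cells might activate antigen-presenting cells, making your tumor look better at priming than it is.

I suspect this because in lung melanoma the good day 1 response is probably an injection artifact. Small established nodules, even nonprogressing ones, can activate CD8 cells in tumor-free nodes while producing few that make IFNγ. Reports conflict, and the pancreas may differ.

Choose day 10, and check with a small day 1 positive control and sham-operated recipients. Add parallel mice for CD69 at 24 hours. If IFNγ is low on the later schedule, normal CD69 would argue for incomplete differentiation and against antigen shortage.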